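Dear colleague,

An admission rule modelled on familiar successes tends to shut out the unfamiliar ones.

Brain-imaging software, for instance, assumes that brain is bright. When EEG equipment darkens part of a scan, real cortex is dropped before analysis, and a region that was never tested appears inactive on the final map.

Similarly, good DNA is expected to have good absorbance ratios. Yet root extracts made with an inhibitor-removing kit can score terribly and still amplify, since what absorbs light needn't hinder the enzyme. In both cases, appearance prevents the informative test. Now to your schedule.

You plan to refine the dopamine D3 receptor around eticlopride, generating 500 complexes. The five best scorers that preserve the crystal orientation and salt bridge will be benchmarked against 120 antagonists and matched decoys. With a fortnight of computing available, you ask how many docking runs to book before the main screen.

The number depends on which models get through. Orientation and salt bridge are your brightness and purity ratio, and benchmarking is the test they prevent. Screening uses the vacated pocket, and one moulded around an odd pose may suit other antagonists. Replicating your five could simply establish the best of a poorer set.

Resemblance to the crystal pose is an unreliable guide to screening. Flipped or bridge-less complexes can come first, and near-native ones can fall behind the unrefined structure. So keep about 25 by equally weighted, normalised docking and protein-quality scores. Cluster their interaction fingerprints, starting at a Jaccard distance of 0.6, and take each cluster's best, singletons too. Book three runs per model, keeping each compound's best score. Six clusters plus the crystal would need 21 runs.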